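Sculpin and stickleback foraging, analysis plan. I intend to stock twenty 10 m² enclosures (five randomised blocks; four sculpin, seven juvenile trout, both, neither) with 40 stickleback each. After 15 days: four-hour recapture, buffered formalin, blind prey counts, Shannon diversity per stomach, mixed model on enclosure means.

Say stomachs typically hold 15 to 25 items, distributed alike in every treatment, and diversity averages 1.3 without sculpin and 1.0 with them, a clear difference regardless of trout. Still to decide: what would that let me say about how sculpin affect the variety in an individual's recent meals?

Shannon diversity per stomach responds to how many prey categories are recognisable and how evenly items are spread among them. It also depends on the number counted, since small samples underestimate diversity. If sculpin merely made stickleback eat less, emptier stomachs could mimic a narrower diet. Here, however, counts are distributed alike across treatments. The remaining bias, roughly 0.1 at twenty items, should differ between groups by much less than 0.3, and would probably shrink the gap slightly.

Digestion could also remove variety, because soft prey become unrecognisable before hard ones, and a four-hour recapture leaves time for that. To create the difference, though, sculpin enclosures would need consistently longer delays before fixation or more digested contents. Nothing suggests this, and the similar counts argue against it. With prompt fixation and comparable handling within blocks, sculpin having no effect on meals would give about equal diversities.

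The result would therefore support the conclusion that sculpin presence reduces the variety of prey in an individual stickleback's recent meals, with or without trout, under these 15-day enclosure conditions. Randomisation and analysis of enclosure means justify the causal wording. The fall from 1.3 to 1.0 corresponds to about 3.7 versus 2.7 equally common prey types, or roughly a quarter less effective variety. It leaves open whether sculpin act by depleting prey or altering where stickleback feed, and whether individuals specialise over longer periods.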